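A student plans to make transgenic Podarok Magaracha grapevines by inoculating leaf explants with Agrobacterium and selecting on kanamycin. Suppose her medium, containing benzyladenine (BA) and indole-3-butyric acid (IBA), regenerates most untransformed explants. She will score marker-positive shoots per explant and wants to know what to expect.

1. Does that good regeneration predict transgenic shoots?

No. In this cultivar, inoculated explants selected on those hormones form marker-positive callus but yield no transgenic plants. A medium must be judged on inoculated tissue under selection.

2. Should she raise the IBA?

No, because more IBA does not help. Changing the auxin to indole-3-acetic acid (IAA) does, giving occasional transgenic shoots.

3. What should she set up?

Since no more than a few percent will respond, she should inoculate hundreds of explants and grow them on 2.5 mg/L BA with 0.4 mg/L IAA.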